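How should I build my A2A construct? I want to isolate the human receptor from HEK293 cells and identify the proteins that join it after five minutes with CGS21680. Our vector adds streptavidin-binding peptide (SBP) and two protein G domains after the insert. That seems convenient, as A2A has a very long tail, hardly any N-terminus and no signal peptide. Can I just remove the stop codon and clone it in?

Put the cassette on the N-terminus instead. Despite the length of the tail, expect that cassette at the C-terminus to cost roughly 20-fold in agonist potency for cAMP. Poor Gs coupling is the likely, unproven explanation. Antagonist affinity stays normal, so binding will not warn you. The short N-terminus accepts the cassette with normal signalling, even though it has no signal peptide.

After the promoter, Kozak sequence and start codon, place two protein G domains, a TEV site, SBP and the full receptor with its native stop codon.

Pick about three stable clones, plus untagged controls. Measure Kd and Bmax by antagonist saturation binding and compare lines with similar expression, because spare receptors can mask weak coupling. Then run full CGS21680 cAMP curves. You want EC50(tagged)/EC50(untagged) near one, within clonal variation, and a similar maximum.

Once a line passes, solubilise in dodecyl maltoside, capture on IgG, cleave with TEV, recapture on streptavidin and elute with biotin. Run untransfected cells alongside, and check surface expression, since immature receptor will bring chaperones into your list.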